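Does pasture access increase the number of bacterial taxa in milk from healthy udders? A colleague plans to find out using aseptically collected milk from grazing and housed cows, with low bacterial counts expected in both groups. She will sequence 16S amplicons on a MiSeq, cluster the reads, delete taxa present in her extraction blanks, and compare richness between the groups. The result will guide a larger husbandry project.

Deleting the taxa found in blanks is customary, but it assumes that the blanks reveal every contaminant. Minor contaminants occur sporadically, so many escape even several controls. Each survivor adds to richness, and her comparison could end up reflecting reagents as much as cows.

She should settle the detections first.

1. Set up five PCRs from one blank extract and see whether they share a dominant contaminant. Splitting already amplified material would mask the scatter.
2. If they do, remove clusters of fewer than 50 reads and record the five most abundant contaminants in every extraction control. In each milk sample, take the greatest abundance among those as C.
3. Count taxa above C as present, including any found faintly in controls. Mark those from 0.2 × C to C as likely only if absent from every blank. Exclude everything smaller. This is the change that matters most.
4. Calibrate the fraction, since 0.2 has not been established across kits or for diverse low-biomass communities. Express blank taxa relative to their replicate's top contaminant and locate the steep rise in sporadic taxa. Check that cutoff on a diluted, staggered mock community, and revisit it with each reagent lot.
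5. Where the blanks share no dominant contaminant, or a sample contains no listed one, measure load by qPCR. Take the taxa as they stand only if load is substantial. Otherwise, count only those that recur in replicate PCRs and are not explained by controls.

Far fewer contaminants will pass, but real taxa will also be lost. In a dilute mock community she might lose about a sixth of true detections, although evidence for that figure is limited and her own mock will be the better guide. Low-load replicates may still disagree, and a milk organism that is also a dominant contaminant cannot be resolved this way.

She should proceed with the revised filter and describe her outcome as richness above the cutoff, giving accepted and likely taxa separately.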